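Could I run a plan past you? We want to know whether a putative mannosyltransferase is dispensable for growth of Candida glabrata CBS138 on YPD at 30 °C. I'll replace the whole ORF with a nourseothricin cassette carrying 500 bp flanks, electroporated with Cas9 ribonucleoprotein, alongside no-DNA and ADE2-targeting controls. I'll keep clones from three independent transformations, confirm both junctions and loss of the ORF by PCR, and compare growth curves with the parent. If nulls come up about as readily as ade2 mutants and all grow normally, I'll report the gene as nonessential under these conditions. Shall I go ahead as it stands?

The way this claim could go wrong is for a healthy colony to look like a null while still carrying the gene. Candida glabrata is haploid, but it tolerates segmental duplications and extra chromosomes, and its active end joining can put a cassette in the wrong place. Correct junctions alone would leave room for a surviving copy. You are also testing for loss of the ORF, though, and that reaction would detect an intact copy wherever it sat.

A suppressor is the next possibility, since cells with damaged walls or defective glycosylation are under strong pressure to compensate. But suppressors are rare, so nulls that depended on one should be much scarcer than your ade2 mutants and would probably vary in growth. Comparable recovery and uniformly normal curves across three independent transformations would be very hard to explain that way. The same independence makes a chance Cas9 lesion an implausible rescuer, and with no phenotype there would be nothing for complementation to restore.

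Mannosyltransferases often belong to overlapping families, so a relative might well cover for yours. That would explain why the gene is dispensable without making it any less so. Similarly, the mutant could have altered mannan, or struggle at high temperature or under wall stress, but you are claiming only that it grows on YPD at 30 °C.

Finally, a changed cell surface can cause clumping and distort optical density. That could matter if you were measuring a fitness difference of a few percent. It could not make an inviable strain form colonies and then grow like its parent in liquid, which is the evidence your conclusion rests on.

Yes, go ahead as it stands. If the results come out as you describe, I would be very confident in reporting the gene as nonessential in CBS138 under those conditions.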